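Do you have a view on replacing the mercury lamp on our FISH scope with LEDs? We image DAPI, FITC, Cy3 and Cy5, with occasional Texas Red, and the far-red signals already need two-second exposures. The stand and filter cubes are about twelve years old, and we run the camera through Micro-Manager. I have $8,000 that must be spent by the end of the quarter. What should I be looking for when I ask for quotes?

I'd switch. LEDs give steadier light with no bulb changes or alignment, and mercury is weak where Cy5 absorbs, so a dedicated red LED should shorten those exposures. Your budget is plausible for a three- or four-channel unit, though tight for premium models. Ask CoolLED, Excelitas and Lumencor, including about demonstration stock.

The main requirement is strong output around 630 to 640 nm, because some inexpensive white sources are poor there. You also want about 365 to 385 nm for DAPI, 470 to 490 for FITC, and a band covering roughly 550 to 580 for Cy3 and Texas Red. Check that last band carefully, since mercury is very bright there. Send vendors your filter specifications and ask for power at the specimen through each cube. An older DAPI exciter may block much of a 385 or 395 nm LED.

Have the quote include the adapter for your exact stand, any light guide and collimator, individual channel control, TTL triggering, and a working driver for your Micro-Manager version. Get the warranty and delivery date in writing, and ask purchasing whether ordering or delivery counts as spending.

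Keep about $1,000 to $1,500 for filters, since twelve-year-old coatings may have deteriorated. A modern hard-coated Cy5 set would be my first purchase. If separate channels cost too much, a white source with verified red output works well with single-band cubes.

Try to get a loan unit and compare signal over background on your own dimmest slide. If Cy5 remains slow, check the camera's far-red sensitivity and look for an infrared-blocking filter in the light path.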